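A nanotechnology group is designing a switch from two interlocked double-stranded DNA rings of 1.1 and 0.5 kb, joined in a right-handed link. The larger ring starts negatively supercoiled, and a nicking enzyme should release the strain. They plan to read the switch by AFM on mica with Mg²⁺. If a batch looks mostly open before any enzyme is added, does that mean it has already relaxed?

Begin with what closure fixes: Lk = Tw + Wr, where linking number is the sum of twist and writhe. Relative to a relaxed ring, ΔLk = ΔTw + ΔWr.

An outline gives information about writhe but does not reveal twist. Adsorption can shift the balance between them without changing ΔLk. It follows that a ring with few crossings can still be underwound, so openness does not establish relaxation.

The equation cannot say which state will look more compact. Small right-handed Xer catenanes on Mg²⁺ mica can actually be more open when supercoiled than when nicked, for reasons still unsettled. This switch might behave likewise, so the direction has to be measured.

Make nicked and mock-treated portions from one supercoiled batch, give them the same cleanup, and verify each by gel. Deposit and scan them identically, then classify about 100 molecules apiece, blind, over three depositions, untraceable ones included.

If the supercoiled portion is clearly more compact, read openness as relaxation for this protocol. Otherwise, judge the questionable batch by electrophoresis against those portions.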